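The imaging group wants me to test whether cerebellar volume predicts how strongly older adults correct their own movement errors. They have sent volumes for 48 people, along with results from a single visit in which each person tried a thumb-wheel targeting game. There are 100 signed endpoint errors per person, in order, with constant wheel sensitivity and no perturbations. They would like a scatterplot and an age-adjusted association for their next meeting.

The association depends on what my correction score measures. Everyone had to learn the wheel's sensitivity, and large, one-sided opening errors pull a whole-session rate down. I could end up relating anatomy to the quality of people's first guesses.

So I need each person's steady state first. I will take a bisquare robust mean of the final ten errors and compute its 95% interval width, 2·t(0.975, n−1)·SE, for n trials. I will extend backward one trial at a time through the entire session and keep the window with the smallest width. There I will robustly fit e[t+1] − e[t] = b0 + b1·e[t], saving −b1, its interval and the trial range.

The rule rests mainly on simulations and always picks something. I will check that each window is flat and near zero, flag short ones, and try later starts. I will also compare against shuffled errors, since independent noise scores about one and the rate is only an index.

Only then will I regress the rates on volume and age.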